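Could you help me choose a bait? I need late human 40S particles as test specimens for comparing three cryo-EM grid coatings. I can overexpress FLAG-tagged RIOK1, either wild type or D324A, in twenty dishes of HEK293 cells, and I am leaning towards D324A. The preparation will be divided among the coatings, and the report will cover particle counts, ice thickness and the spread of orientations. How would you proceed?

D324A is a good choice. When overexpressed in human cells, it brings down far more 40S particles than wild type, most of them containing mature rRNA.

This mutant needs extra care when someone uses it to argue that a maturation step happens without ATP hydrolysis. Despite its kinase-dead label, it probably splits ATP, and routine assays can overlook a single cleavage whose products remain bound. Your report, however, concerns how one preparation behaves on three surfaces. You draw no conclusion about catalysis, and the better yield holds whatever occupies the active site.

Express the bait, lyse gently in cold buffer containing magnesium and RNase inhibitor, and capture on anti-FLAG beads. Wash, then elute with FLAG peptide. Check the proteins and rRNA on gels, and inspect a little of the eluate by negative stain for aggregates. Pool the material before dividing it, so that every coating receives the same particles at the same concentration, and freeze replicate grids with matched blotting settings. Use all twenty dishes for D324A and purify as usual.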